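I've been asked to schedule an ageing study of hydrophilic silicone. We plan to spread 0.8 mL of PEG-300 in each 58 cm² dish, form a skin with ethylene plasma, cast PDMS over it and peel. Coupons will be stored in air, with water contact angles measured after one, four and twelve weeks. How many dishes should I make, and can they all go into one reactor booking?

Before counting dishes, I notice that everything depends on a very thin film bearing a load while it lies on liquid. Such a film wrinkles, and probably survives by resting its troughs on the bottom. If the bottom is out of reach, it may tear and sink.

Our load is the PDMS, and our pool is about 140 μm deep. With PEG-400, anything beyond roughly 50 μm peels as hydrophobic silicone, near 115°. I can only suspect the same of PEG-300, but I could spend twelve weeks ageing replicates that never had a coating.

So the first booking goes to a depth series. I'll include 20–30 μm, which works for PEG-400, and start below half the wrinkle height measured on our own skin. I'll plasma-activate and weigh the dishes, flood them, and drain them under vacuum, facing downward at about 35°, for various times around an hour. Remaining mass divided by density and floor area gives each depth. I'll set the replicate number from the scatter between dishes, once I have a depth that gives closed, matte skins and wettable peeled faces.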